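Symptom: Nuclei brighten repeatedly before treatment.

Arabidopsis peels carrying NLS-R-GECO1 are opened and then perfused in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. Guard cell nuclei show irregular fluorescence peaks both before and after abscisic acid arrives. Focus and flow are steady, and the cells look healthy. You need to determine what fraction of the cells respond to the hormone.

Leave CaCl₂ out of the perfusion buffer, both for the baseline and for hormone delivery. Change nothing else, and continue opening stomata in the complete recipe. As little as 20 µM CaCl₂ can set off nuclear peaks that pass for responses, and high potassium does not prevent them. Subtracting an average control trace cannot remove such irregular events. Start recording promptly, because extended calcium withdrawal may reduce responsiveness. This remedy rests on one sensor in one laboratory, so verify it with full-length unstimulated recordings with and without calcium. If peaks persist, check for calcium carryover.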